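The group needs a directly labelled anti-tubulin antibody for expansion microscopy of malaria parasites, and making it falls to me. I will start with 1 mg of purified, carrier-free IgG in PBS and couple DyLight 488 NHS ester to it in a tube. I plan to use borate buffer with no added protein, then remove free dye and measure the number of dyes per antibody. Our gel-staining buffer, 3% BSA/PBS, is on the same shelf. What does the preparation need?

The diluent deserves a second thought when this dye is used as a counterstain on expanded Plasmodium falciparum blood stages. There, plain PBS highlights protein-dense structures, and BSA in the dye solution brings out membrane outlines. My reaction, however, takes place in a tube, and the product is meant to be a clean antibody conjugate. BSA would compete for the ester and become labelled itself, and a desalting column would not separate it from IgG. The usual protein-free buffer is right.

1. I will exchange the antibody into 50 mM sodium borate, pH 8.5, at about 2 mg/mL. Tris and glycine must stay out too, since their amines consume the ester.

2. I will let the dye vial reach room temperature before opening it, then dissolve the dye to 10 mM in anhydrous DMF just before use. Moisture hydrolyses the ester.

3. One milligram of IgG is about 6.7 nmol, so a tenfold molar excess takes 6.7 µL of that stock. I will mix it in promptly and leave the tube for one hour at room temperature in the dark.

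4. I will remove free dye on a desalting or dye-removal column equilibrated in PBS, repeating if necessary. Leftover dye would inflate my estimate of labelling.

5. I will read absorbance at 280 and 493 nm. For a 1 cm path, the molar antibody concentration is (A280 − 0.147 × A493) / 210,000. Dyes per antibody equals A493 / (70,000 × that concentration), with both readings corrected for any dilution. I am aiming for a few dyes per molecule.

6. I will check that the conjugate still stains microtubules in a control sample and store it at 4 °C away from light. Any carrier protein for storage can go in after purification and measurement.

I will run the coupling in borate without BSA, as planned.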